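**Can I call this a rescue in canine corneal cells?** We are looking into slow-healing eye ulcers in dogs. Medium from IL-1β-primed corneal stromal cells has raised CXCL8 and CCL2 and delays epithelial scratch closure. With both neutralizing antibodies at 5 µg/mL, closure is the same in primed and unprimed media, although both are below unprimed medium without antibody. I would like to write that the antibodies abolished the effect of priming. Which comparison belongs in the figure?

**Best answer:** Your benchmark should be unprimed medium with isotype IgG. The groups may match simply because you slowed the control, which would not show recovery. Possibly these cells need a little chemokine, are hindered by a lot, and now have too little.

Repeat the assay, halving the dose stepwise from 5 µg/mL to about 0.08. Keep the steps that small, because a useful dose can stop working when doubled. Run each antibody separately and the pair together, since the pair may need less of each. Every condition goes into both media, with isotypes matched for total IgG and serum as a positive control.

Plot (primed with antibody − primed with isotype)/(unprimed with isotype − primed with isotype), and show unprimed closure beside it. Look for the lowest dose giving nearly one while unprimed cells keep their speed, then verify that dose and those on either side with independent media.

Rescue that fades as controls slow, with an inert isotype, suggests over-neutralization. That remains a hypothesis for your cells, so test graded recombinant chemokines in unprimed medium.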